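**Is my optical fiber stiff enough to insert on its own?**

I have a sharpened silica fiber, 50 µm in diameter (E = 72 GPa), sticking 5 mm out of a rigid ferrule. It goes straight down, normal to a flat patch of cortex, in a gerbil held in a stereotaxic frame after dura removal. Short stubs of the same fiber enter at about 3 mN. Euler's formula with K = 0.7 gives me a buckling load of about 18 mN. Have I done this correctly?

Yes, your calculation suits your preparation. Choosing K = 0.7 means that the ferrule clamps one end while the tissue stops the other from moving sideways, so the thing to check is whether the tissue can do that.

It cannot be relied on to do so when the target is curved, mobile and covered by a tough sheath, as with a dorsal root ganglion. There, the point may glance off or the target may roll, and you would start from K = 2, which demands about eight times the bending stiffness. You are approaching flat, stable cortex along its normal, so the ordinary pinned assumption is reasonable.

For a round fiber, I = πd⁴/64 = 3.07 × 10⁻¹⁹ m⁴. Your effective length KL is 0.7 × 5 mm = 3.5 mm, and π²EI/(KL)² comes to 17.8 mN. That is nearly six times your entry force, leaving room for variation in tissue and fiber diameter. Measuring with stubs was also right, since they register difficult entries without bowing.

Keep the 5 mm length and go ahead, watching the first insertions under the microscope as you normally would.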